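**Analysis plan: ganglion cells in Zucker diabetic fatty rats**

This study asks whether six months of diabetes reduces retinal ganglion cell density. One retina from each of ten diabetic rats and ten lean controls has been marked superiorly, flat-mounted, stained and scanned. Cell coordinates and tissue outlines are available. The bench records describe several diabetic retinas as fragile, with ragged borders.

The primary outcome will be density within the region preserved in all twenty retinas. Ragged borders suggest loss of sparsely populated periphery, which would inflate whole-mount density and reduce total counts.

At a single scale, tissue pixels will be indexed by distance from the optic disc and angle from superior. To close relief cuts, we will sort thin concentric rings by angle, remove cut pixels, and arrange the rings as centered rows that retain their cell counts. Holes and folds will stay in place as missing data.

The disc-aligned masks from both groups will then be intersected. Each rat will contribute its count within that intersection divided by the intersection's area, and groups will be compared by Welch's t-test.

Because the likely size of the bias is poorly established, we will also report whole-mount density and missing tissue, defined as the area of the masks' union minus each mount's area. Margins will be examined to distinguish tearing from small eyes or shrinkage. Conclusions will apply only to the region analyzed.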